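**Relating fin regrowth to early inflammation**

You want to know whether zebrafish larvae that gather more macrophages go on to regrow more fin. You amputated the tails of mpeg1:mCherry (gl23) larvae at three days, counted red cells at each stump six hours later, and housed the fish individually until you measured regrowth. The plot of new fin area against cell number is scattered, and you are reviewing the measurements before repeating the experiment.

These counts arise from two cell types, because gl23 labels some neutrophils along with macrophages. Neutrophils peak at around six hours, so your macrophage numbers could be roughly a third too high.

Repeat with larvae that also carry mpx:GFP (i114). Inspect individual optical slices, and score cells filled evenly with both colors as neutrophils. Plot regrowth against the remaining red cells, including those with only green inclusions. The size of the overlap rests on limited evidence and varies with lines and injury, so measure it in your fish instead of rescaling the old counts.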